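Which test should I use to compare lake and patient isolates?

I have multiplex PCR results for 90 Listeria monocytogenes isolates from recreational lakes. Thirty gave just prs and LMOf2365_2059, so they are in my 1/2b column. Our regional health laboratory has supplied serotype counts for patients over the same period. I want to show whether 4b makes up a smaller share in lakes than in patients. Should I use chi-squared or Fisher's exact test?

Fisher's test is suitable, but verify those thirty first, because your 4b count may be too low. A clinically relevant 4b clone, ST782, lacks LMOf2365_1900 and gives exactly those bands. So do certain 1/2a strains that dropped lmo0737 and picked up LMOf2365_2059. Both turn up in surface water, and another PCR would return the same answer. Assign the thirty by core-genome relatedness to serotyped references, or by complete O and H serology. Check how the patient isolates were typed too, then rebuild your table. Otherwise, mislabeling could create the difference you are testing.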